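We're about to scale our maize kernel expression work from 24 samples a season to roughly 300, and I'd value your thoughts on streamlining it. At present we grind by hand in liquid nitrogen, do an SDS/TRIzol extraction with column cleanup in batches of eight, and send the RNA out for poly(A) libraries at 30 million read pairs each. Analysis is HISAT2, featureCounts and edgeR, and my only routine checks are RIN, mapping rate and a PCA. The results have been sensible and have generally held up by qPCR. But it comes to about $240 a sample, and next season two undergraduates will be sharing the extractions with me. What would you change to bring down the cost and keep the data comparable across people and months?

The biggest saving is switching to 3' tag libraries, provided you mainly need gene-level expression. QuantSeq or a pooled method such as BRB-seq often comes to $50 to $100 a sample with sequencing, though you'll need quotes. Aim for 5 to 10 million reads, toward the top during grain fill, when zeins take a large share. If you need isoforms or allele-specific expression, keep poly(A), drop to 15 to 20 million pairs where depth allows, and negotiate a volume price.

Before committing, run 12 to 24 of your existing RNAs with the new method and compare fold changes. HISAT2, featureCounts and edgeR will still work, but check the strand setting and that your annotation covers the 3' ends. Don't merge old and new counts directly.

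Replace the mortars with a bead mill, using steel balls, cryogenic vials and nitrogen-chilled holders. Keep the SDS step, since it handles starch well, and use a consistent 50 mg or so of powder. Move to batches of 24, with DNase and magnetic bead or plate cleanup. Save spare powder at minus 80 so failures are easy to repeat.

For comparability, what matters most is spreading genotypes and treatments across people, extraction days and library plates. Make a large stock of reference kernel powder and extract an aliquot in every batch, then put one common RNA on every library plate. Together they separate extraction drift from library drift. Have both students extract the same six samples alongside you first. Fix days after pollination, time of day and ear position too, since staging can outweigh any operator effect.

At this scale, your three checks will miss things, particularly sample swaps. Use barcoded tubes and verify genotypes from SNPs in the reads. Run MultiQC on each batch, tracking rRNA fraction, assigned reads and genes detected, and check zein share and embryo and pericarp markers for tissue differences. Set failure thresholds in advance, and include batch in the edgeR design.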